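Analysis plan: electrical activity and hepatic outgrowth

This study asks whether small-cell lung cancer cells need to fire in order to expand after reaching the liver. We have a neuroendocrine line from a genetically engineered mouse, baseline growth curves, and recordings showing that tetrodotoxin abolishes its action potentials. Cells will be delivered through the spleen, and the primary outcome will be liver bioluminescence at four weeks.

Keep the cells inhibited during outgrowth. Tetrodotoxin is too toxic for systemic silencing, and treating cells before injection can cause rebound activity that increases tumour burden and reverses the conclusion.

We will therefore express the chloride channel PSAM4-GlyR and give uPSEM817 at 0.3 mg/kg intraperitoneally, five days weekly from day three. We will first verify silencing and tighten the schedule if withdrawal causes overshoot. Lower burden with ligand than with vehicle, absent in cells lacking the channel, will indicate that firing promotes outgrowth. Supporting evidence is sparse, so a pilot will guide group sizes.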